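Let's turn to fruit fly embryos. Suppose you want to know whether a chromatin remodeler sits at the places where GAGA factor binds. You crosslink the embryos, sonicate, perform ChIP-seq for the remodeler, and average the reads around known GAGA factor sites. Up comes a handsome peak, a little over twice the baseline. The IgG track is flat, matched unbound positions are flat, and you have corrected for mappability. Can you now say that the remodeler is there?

You cannot say so yet, because the starting material alone can draw that peak. Some sites yield two or three times more DNA, probably because open chromatin fragments and is recovered more easily. Your unbound positions need not share that property, your IgG may be too sparse to show it, and mappability correction does not touch it.

So sequence input from the same embryos to similar depth, process it identically, and plot ChIP and input at both sets of sites. In each bin, calculate ChIP reads per input read at the GAGA sites, and divide by the same quantity at the controls. Run Fisher's exact test on those four counts, shuffling site labels to calibrate the threshold. An answer near one means no detectable enrichment beyond input.

What if it exceeds one? First see whether the input dips, because a shrinking denominator also raises a ratio. Then remember that many GAGA sites are active promoters, which can come down even without your target protein. Claim occupancy only when an independent assay agrees, or when the same antibody loses the enrichment in embryos that lack the remodeler.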